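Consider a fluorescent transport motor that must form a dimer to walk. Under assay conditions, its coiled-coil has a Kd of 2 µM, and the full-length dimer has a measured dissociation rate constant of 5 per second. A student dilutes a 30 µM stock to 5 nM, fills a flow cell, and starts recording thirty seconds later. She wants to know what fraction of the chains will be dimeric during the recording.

Apply the equilibrium formula at the imaging concentration C. Free monomer is M = (Kd/4)(√(1 + 8C/Kd) − 1), so the dimeric fraction, 1 − M/C, is about 0.5%.

A freshly diluted sample can exceed this prediction when dimers from a concentrated stock outlast loading. Here, however, the off-rate is measured, and it gives a lifetime of 0.2 seconds. About 150 lifetimes pass before the first frame, leaving no excess from the stock. The student should accept the equilibrium figure and expect few runs.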